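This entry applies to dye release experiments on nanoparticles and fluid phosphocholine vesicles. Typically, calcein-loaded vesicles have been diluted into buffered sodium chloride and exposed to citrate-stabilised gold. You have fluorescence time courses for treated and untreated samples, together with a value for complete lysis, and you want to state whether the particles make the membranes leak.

1. Prepare a second medium with sucrose in place of NaCl, because gold can cause leakage in saline yet bind with negligible release in low salt.
2. Keep buffer and pH alike, and match both media to the vesicles' internal osmolarity, so that only the osmolyte differs.
3. Test one vesicle batch in each medium, with and without a fixed particle dose. Untreated saline samples cannot reveal damage requiring both salt and particles.
4. Report saline-only release as salt-dependent, since the particles were insufficient alone. Release in both media shows that added salt is not needed.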